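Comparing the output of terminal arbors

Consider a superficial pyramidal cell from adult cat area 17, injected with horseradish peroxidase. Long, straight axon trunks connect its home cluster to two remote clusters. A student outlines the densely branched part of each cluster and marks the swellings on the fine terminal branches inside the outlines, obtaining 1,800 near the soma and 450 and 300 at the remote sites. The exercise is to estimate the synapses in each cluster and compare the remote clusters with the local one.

One synapse per swelling is appropriate here. Before adopting that rule, always ask where on the axon the swellings lie. It fails on the straight segments between clusters, where only about half are synaptic and many contain mitochondria without vesicles. Counts from those segments need a factor of about 0.55. This student, however, marked only terminal branches within clusters, where almost every bouton forms a synapse, and the question concerns only those clusters.

Proceed in the ordinary way.

1. Keep the outlines with the drawing, and write down the swelling sizes and the criterion for accepting a swelling. Use the same criterion at all three sites.

2. Check that branches were followed across section boundaries and that no bouton was marked twice.

3. Take each count as the synapse estimate. This gives about 1,800 synapses in the home cluster and about 450 and 300 in the remote ones.

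4. Form the comparison. Together the remote clusters make about 750 synapses, roughly 0.4 times the local number, or 29% of the 2,550 in all three.

5. Describe the result as synapses within clusters, since that is what was sampled. Recounting a few branches will show how repeatable the marking is.

Distance from the soma does not alter the conversion. A remote cluster is still a cluster, even though a long trunk leads to it, and multiplying its count by 0.55 would discard real synapses.

The near one-to-one relation rests on a modest amount of anatomical evidence, but the species, age, cell type and label here all match it. For a direct check, select boutons of all sizes under the light microscope and follow them through serial electron micrographs to look for vesicles and postsynaptic densities. Finally, present the comparison as one of contact numbers, because counting does not measure physiological strength.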